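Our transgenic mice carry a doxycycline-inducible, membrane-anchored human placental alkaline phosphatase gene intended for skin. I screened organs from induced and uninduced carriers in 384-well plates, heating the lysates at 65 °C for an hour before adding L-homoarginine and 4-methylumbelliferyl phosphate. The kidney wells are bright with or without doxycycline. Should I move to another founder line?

Keep the line for now. Those wells probably reflect the kidney's own phosphatase, which can remain active despite heat and L-homoarginine. Both your groups carry the transgene, so comparing them cannot separate leakage from background. Run kidneys from several vehicle-treated, nontransgenic littermates on the same plate, normalize to protein, and estimate each carrier group's excess over them with a confidence interval. Stain kidney sections too, including noncarriers and a known positive tissue. Blame the line only if an excess is corroborated by staining or reporter mRNA. Similarly bright, unstained kidneys indicate background.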